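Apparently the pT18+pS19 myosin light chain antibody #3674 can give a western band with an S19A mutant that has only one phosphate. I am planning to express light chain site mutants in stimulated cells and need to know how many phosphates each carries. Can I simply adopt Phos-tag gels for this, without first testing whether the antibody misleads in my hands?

Yes. Phos-tag gels separate light chain by phosphate number, which ordinary gels cannot do, so they are the default for site mutants. In thrombin-stimulated porcine endothelial cells, #3674 does detect S19A phosphorylated solely at T18 on blots. Your system may differ, but the count is useful either way.

Put stimulated vector, wild-type, S19A and T18A/S19A samples in the same run, and probe sister blots for total light chain and with #3674. Set aside the endogenous bands, then count zero, one and two upward. Use Phos-tag from your first experiment.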